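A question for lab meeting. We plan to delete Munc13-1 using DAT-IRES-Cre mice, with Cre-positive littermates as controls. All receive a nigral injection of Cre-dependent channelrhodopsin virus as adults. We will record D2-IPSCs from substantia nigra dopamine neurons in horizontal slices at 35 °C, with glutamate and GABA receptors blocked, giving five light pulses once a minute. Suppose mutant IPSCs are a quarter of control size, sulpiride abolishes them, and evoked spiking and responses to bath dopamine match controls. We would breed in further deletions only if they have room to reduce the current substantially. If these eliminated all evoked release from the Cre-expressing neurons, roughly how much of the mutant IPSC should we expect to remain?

The mutant current is a quarter of control, and sulpiride abolishes it, so something still releases transmitter onto D2 receptors. Normal spiking and normal responses to bath dopamine place the deficit at release. What I need to know is whether any of the remainder comes from cells that further Cre-dependent deletions would miss.

With a stimulating electrode, that would be a serious concern. An electrode recruits whatever lies nearby, including dopamine neurons that escaped Cre and noradrenergic fibers, and those could set a floor that no additional allele would lower. Here, though, the stimulus is light, and the opsin requires Cre. A neuron that never expressed Cre keeps its Munc13-1 but also lacks channelrhodopsin, so it should stay silent.

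Could the illuminated cells recruit such neurons indirectly? Glutamate and GABA receptors are blocked, dopamine mainly inhibits its neighbors, and any chemical relay would disappear once release from the driven cells was eliminated. Electrical coupling would survive, but it seems very unlikely to fire enough Cre-negative dopamine cells to matter.

Some neurons might recombine the virus while retaining a floxed allele, although Cre has had since development to act. Calcium entering through channelrhodopsin might also support some release. Either could affect which deletions succeed, but both are still evoked release from Cre-expressing neurons, which the question supposes is gone. Spontaneous release could persist, but it would not be locked to the light. The recorded cell's own photocurrent will persist too, but it cannot explain a sulpiride-sensitive IPSC.

That leaves Cre-independent expression of the virus. Such leak is usually weak, and it would have to drive spikes in the few nearby cells that release dopamine yet lack Cre. I cannot see that supplying much of this current.

I would therefore expect essentially none of the mutant IPSC to remain, probably under a tenth of it and within the noise. The whole remaining quarter of the control response is available to lose, so I would go ahead with the breeding, measuring the IPSC by sulpiride subtraction to exclude photocurrent tails. I am confident the room exists, though whether the chosen genes account for it remains to be tested.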